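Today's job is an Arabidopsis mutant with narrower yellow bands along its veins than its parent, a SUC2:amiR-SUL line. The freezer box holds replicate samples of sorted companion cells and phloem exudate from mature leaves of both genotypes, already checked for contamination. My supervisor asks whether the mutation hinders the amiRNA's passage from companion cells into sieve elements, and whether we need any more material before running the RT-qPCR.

I would distrust this line for spread between leaf layers, because phloem delivery through primary plasmodesmata can hide faulty secondary ones. That would call for an epidermal ATML1 driver and scoring blade regreening. But we are asking about entry into sieve elements, and SUC2 makes the RNA right at that interface. These samples suit the job.

I will run the assay as planned and compare exudate/companion-cell amiRNA ratios between genotypes. A lower ratio in the mutant would support impaired entry, even if it also makes less amiRNA.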